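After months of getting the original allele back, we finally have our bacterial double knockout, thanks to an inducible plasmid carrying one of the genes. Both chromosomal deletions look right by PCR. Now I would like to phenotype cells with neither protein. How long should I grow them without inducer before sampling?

Revertants arise when recombination restores the original allele, and crossover bias or a small growth advantage can make them dominate even when the knockout is viable. Waiting will not stop promoter leakage, so try removing the plasmid altogether.

Passage without antibiotic or inducer for several days and confirm plasmid loss in sensitive colonies by PCR. Sequence parental, uncured and cured strains. Test extra mutations by complementation and separate disruption. Then assay beside plasmid-free controls in plain medium. If cured cells prove unobtainable, very sick or suppressor-dependent, deplete instead and measure what protein remains.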